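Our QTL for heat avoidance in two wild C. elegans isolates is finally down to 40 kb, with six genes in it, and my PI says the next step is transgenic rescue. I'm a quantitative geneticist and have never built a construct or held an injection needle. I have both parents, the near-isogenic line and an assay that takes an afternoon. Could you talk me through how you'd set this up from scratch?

I'd put each parent's allele into the same background and compare them, because extra copies alone can change behavior.

1. Assay F1s between the near-isogenic line (NIL) and its background parent. Whichever strain carries the recessive allele is your recipient. If the effect is additive, go straight to CRISPR swaps.
2. Rank the genes by coding variants, structural variants and neuronal expression, using CaeNDR and CeNGEN.
3. Amplify each gene from both parents with a long-range proofreading polymerase, including about 3 kb upstream and 1 kb downstream. Purify and sequence the products. No cloning is needed.
4. Mix 10 ng/µL product, 2 ng/µL myo-2p::mCherry and carrier DNA to 100 ng/µL total. Avoid the roller marker, which disrupts movement.
5. Have a colleague or service inject 20 to 30 young adults per mix, since learning takes weeks. Single out red F1s and keep three independent transmitting lines, plus marker-only controls.
6. Assay red animals and nonred siblings on at least three days, scoring fluorescence afterward and treating line and day as random effects. Keep rearing temperature constant, since it shifts thermal responses.

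You want a gene whose dominant allele rescues better than its recessive one. Confirm it with a CRISPR swap. If the NIL difference is small, array noise may swamp it, so use reciprocal hemizygosity with CRISPR knockouts instead.

Short fragments usually suffice, but some genes need distant regulatory DNA, which can lie outside your interval. If nothing rescues, co-inject overlapping fosmids (large genomic clones) extending well to both sides of your best candidate before rejecting it. Standard fosmids carry N2 DNA, so they won't compare your two alleles.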